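In thermal shift assays, some reversible picomolar binders raise a protein's melting temperature (Tm) until ligand and protein reach 1:1, after which Tm stays flat. The standard equilibrium model predicts a continued rise. Fitting the whole curve therefore misleads, because the model reads the missing rise as weaker binding.

**Why does Tm stop rising?**

One untested explanation is that the ligand dissociates too slowly to equilibrate during heating. Alternatively, the complex may reach a temperature at which it denatures irreversibly, however much ligand is present. Either way, plateau height might not reflect affinity, so any estimate based on it needs checking.

**How should I estimate affinity?**

Make the standard ligand-depletion model pass through the ligand-free Tm and the 1:1 point, leaving the remaining plateau unfitted. Use 5–10 µM protein and 0–200 µM ligand in 1.5-fold or 2-fold steps, heating at 1 °C/min. After pH correction, this anchoring gives dissociation constants (Kd) within about twofold of those measured at a pH that weakens binding. It has not been compared with whole-curve fitting.

**How do I check a suspected plateau?**

Titrate to 20 equivalents, keeping solvent constant, alongside a weaker reversible binder. If your compound follows the model, fit normally. If both flatten, troubleshoot the assay. If only yours flattens at 1:1, anchor provisionally. Then weaken binding through pH until the whole curve fits the model, using that condition's own ligand-free Tm. Accept the estimate if the intrinsic Kd values agree within about twofold. If they disagree, or the plateau persists, treat the estimate as unconfirmed and use an independent assay. Neither step identifies the cause.

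**What is an intrinsic Kd?**

It is the observed Kd multiplied by the fractions of ligand and protein in their binding protonation states, so it should not depend on pH. For sulfonamides with carbonic anhydrase IX, compare pH 7 with pH 5, calculating the fractions of deprotonated sulfonamide and protonated zinc-bound water from their pKa values.

**When does this advice apply?**

The plateau is established for related sulfonamides with purified carbonic anhydrase IX at pH 7. Apparent affinity on live cells can be roughly a hundredfold weaker. Other proteins, ligand classes and heating rates need their own validation.

If precipitation flattens Tm well above 1:1, fit the soluble range normally. For irreversible covalent ligands, use inactivation kinetics. When a soluble, reversible binder plateaus at 1:1, anchor the fit there and check it under weakened binding.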